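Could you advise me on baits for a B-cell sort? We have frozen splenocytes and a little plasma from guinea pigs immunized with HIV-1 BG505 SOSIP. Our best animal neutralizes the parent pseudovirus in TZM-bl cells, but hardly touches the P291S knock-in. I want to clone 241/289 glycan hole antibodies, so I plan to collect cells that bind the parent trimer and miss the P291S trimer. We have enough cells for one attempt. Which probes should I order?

Hold the order until you have mapped that plasma. P291S can block C3/V4 antibodies too, so both your choice of animal and your gate could deliver the wrong clones. The evidence is slim, but checking costs less than losing your cells.

With little plasma, test the parent, separate S241N, P291S and T465N knock-ins, the 339 glycan knockout and a 357–360 mutant. Include known hole and broadly neutralizing antibodies as controls. Work out 100 × mutant ID50 / parent ID50, and regard under 50% as loss, or less with noisy replicates.

Pick an animal showing S241N loss with both C3/V4 mutants largely tolerated. Then sort cells that bind the parent and 357–360 trimers but miss S241N. Confirm their antibodies' footprints by negative-stain microscopy, since fusion-peptide antibodies might pass that gate.

Losses at 357–360 and 339 with S241N spared suggest C3/V4, so screen another animal. Losses at 357–360 and T465N with both other knock-ins spared suggest C3/465, though T465N is an unproven discriminator. Combined S241N and C3/V4 losses may mean mixed responses, while P291S loss alone settles nothing.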